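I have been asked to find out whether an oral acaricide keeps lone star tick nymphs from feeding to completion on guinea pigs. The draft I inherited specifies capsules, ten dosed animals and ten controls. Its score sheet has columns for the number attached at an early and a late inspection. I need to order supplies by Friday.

What would prove that a nymph finished its meal? I would need to recover it engorged. The difference between those columns cannot tell me, because dead ticks hang on and a newly spotted tick cancels out one that left. I could end up claiming total protection while ticks were escaping fed. Nymphs are easier to see than larvae, so the error may differ here, but I can only learn that by collecting them.

I therefore need individual wire cages with water moats. I will apply equal numbers, then search moats and capsules twice daily from infestation until no live ticks are feeding. With C and T as mean replete nymphs per control and dosed animal, efficacy is 100 × (C − T) / C. I also need rearing vials so that I can repeat the calculation with molted adults.

Plasma tubes go on the order too, since a single badly dosed guinea pig could explain every survivor. I will report yields animal by animal, check that each control produces fed nymphs, and compare missing ticks between groups.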